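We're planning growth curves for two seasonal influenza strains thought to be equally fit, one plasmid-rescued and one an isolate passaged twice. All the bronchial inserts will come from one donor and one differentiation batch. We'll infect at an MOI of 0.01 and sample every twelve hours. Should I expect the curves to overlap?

Most people would worry about culture variation, but your shared donor and batch take care of that. The viruses, however, have separate production histories, and materials of equal nominal strength can behave according to their lot. One lot of the mitochondrial inhibitor antimycin A, for unknown reasons, can stop cells dividing when others hardly affect them.

Your isolate's curve may run low even if the strains are equally fit. The probable cause is defective particles, which titration doesn't count and which interfere with intact virus. I can't predict how many your stock contains.

Don't rely on 0.01 to dilute the effect away, because an isolate can lag at that dose and still match at 0.001. Add 0.001 and 0.1 for both viruses, with at least three inserts per condition, and settle now on 0.001 as the main test. If the curves overlap there and part only as the dose rises, the stock is the likely explanation.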